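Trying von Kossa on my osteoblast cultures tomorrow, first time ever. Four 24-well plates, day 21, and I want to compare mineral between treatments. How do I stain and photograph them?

Use silver nitrate under bright light, treating all four plates identically, with about 0.5 ml per well.

- Rinse gently with PBS, fix in 4% formaldehyde for 15 minutes, and wash three times with deionised water, since leftover PBS precipitates silver.
- Add fresh 5% silver nitrate and expose to UV, lids off, for 20 to 60 minutes. Stop all wells together once nodules are black.
- Wash three times, add 5% sodium thiosulfate for five minutes, and wash again. Wear gloves and eye protection, and collect silver waste.
- Skip counterstaining. Scan whole wells or photograph on a lightbox with fixed exposure, then measure percentage black area in Fiji using one threshold.

Include undifferentiated wells if you have them, and pipette against the wall because old monolayers peel easily. Von Kossa detects phosphate, so save spare wells for alizarin red to confirm calcium.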